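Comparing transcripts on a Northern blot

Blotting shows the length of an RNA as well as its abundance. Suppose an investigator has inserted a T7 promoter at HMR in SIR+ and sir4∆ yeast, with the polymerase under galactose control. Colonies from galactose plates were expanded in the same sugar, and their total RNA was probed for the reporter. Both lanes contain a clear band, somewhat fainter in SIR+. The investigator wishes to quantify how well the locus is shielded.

Band intensity here depends heavily on how long the cells have contained polymerase. Silenced chromatin resists the enzyme strongly at first and leaks as exposure continues. Densitometry of these lanes may therefore suggest a few fold of protection where the initial barrier exceeded a hundredfold.

The remedy lies in the culture. Streak the frozen stocks on galactose-free plates, then grow three cultures per strain in selective 2% raffinose to OD600 0.7. Add galactose to 2%, freezing pellets just beforehand and at 0.5, 1, 2, 4 and 8 hours. Dilute with warm galactose medium to maintain density.

Blot total RNA, with polymerase-free controls to identify background bands, and compare polymerase levels by immunoblot. Normalize each band to a control transcript and divide sir4∆ by SIR+. Two hours usually gives a strong sir4∆ band before much leakage, although timing needs checking for each construct. State the time with the ratio.

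The early SIR+ lane may be blank. In that case, blot serial dilutions of sir4∆ RNA and report the greatest detectable dilution factor as minimum repression, or switch to RT-qPCR.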